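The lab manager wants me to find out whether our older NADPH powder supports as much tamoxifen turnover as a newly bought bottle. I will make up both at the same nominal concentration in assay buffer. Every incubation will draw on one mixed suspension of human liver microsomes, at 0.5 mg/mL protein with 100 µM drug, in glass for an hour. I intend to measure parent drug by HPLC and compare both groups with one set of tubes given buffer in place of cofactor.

Is one reference set enough? It would not be if I were comparing liver microsomes with CHO microsomes. Those lose tamoxifen without NADPH to very different extents, tens of percentage points apart, so lending one's control to the other can manufacture turnover or hide it.

Here, though, every tube comes from the same suspension. The only thing I am varying is the NADPH, and the control leaves that out. A control for the old bottle and a control for the new bottle would have exactly the same contents. One set serves both, and I can proceed as planned.

1. I will mix the suspension and dispense nine tubes, three for old NADPH, three for new and three for buffer. A microsome-free blank will go alongside.
2. I will dose them all from one tamoxifen stock, keeping the solvent content and final volume equal.
3. I will start them at fixed intervals, alternating between groups, and stop them in the same order so that each gets a full hour.
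4. I will extract them identically and quantify parent drug against one calibration curve.
5. For each reaction, I will calculate percent depleted as 100 × (mean parent in the no-NADPH tubes − parent in that reaction) / parent added.
6. I will compare the two group means against the replicate scatter. Any difference that falls within it will be reported as unresolved.
7. If background loss or scatter rivals the depletion, I will measure metabolites against authentic standards, subtract any present in the control and treat the totals as lower bounds.

My summary will list measured drug concentrations next to the nominal 100 µM, since I expect about half the dose to go missing even without cofactor. That expected background is common to both groups, so I will set up the single control set and subtract its mean from both.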